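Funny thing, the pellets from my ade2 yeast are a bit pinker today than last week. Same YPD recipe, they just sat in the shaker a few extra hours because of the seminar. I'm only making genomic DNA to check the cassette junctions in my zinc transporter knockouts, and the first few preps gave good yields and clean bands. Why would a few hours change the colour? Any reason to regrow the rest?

There's no reason to regrow them. The extra colour is normal for ade2 cells and won't affect your junction PCRs.

While there is adenine in the YPD, the cells use it and keep their own purine synthesis turned down. Once it runs low, that pathway switches on and stalls at the missing Ade2 step, and the intermediate that builds up becomes a red pigment in the vacuole. This happens late in growth and is helped by aeration, so a few more hours in the shaker can make a visible difference.

Prep the rest as you did the first few. Older cells have tougher walls, so if you use Zymolyase or lyticase and lysis looks slow, give it another 15 to 30 minutes. If you ever want paler cells, say for microscopy, where the pigment fluoresces, add about 40 mg/L adenine to the YPD and harvest in log phase.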